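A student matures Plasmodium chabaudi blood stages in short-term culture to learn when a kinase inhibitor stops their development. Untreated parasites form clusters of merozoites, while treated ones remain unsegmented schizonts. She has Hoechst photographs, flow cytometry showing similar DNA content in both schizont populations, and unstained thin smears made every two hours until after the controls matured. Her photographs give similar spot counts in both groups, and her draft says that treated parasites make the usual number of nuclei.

Question 1. Why do the photographs fall short of supporting her sentence?

Chromosome sets move apart while the nuclear envelope stays intact, and the last nuclear division comes with segmentation. An arrested schizont can therefore show plenty of spots inside a few undivided nuclei. Sharper DNA images would not reveal which spots share an envelope.

Question 2. What should she score?

She should stain the smears with Giemsa and count nuclear bodies, checking the series for delay. The fluorescent spots get a separate tally, labelled "Hoechst foci", at a matching late time. Both tallies need the same bins, with the highest set from mature P. chabaudi controls so that it generally requires the last division. She then compares treated with untreated within each stain.

Question 3. What would change her conclusion?

Few Giemsa nuclei despite normal DNA content and many foci would be consistent with a failed last division, provided the stains agree in segmented controls. Evidence for this reading is limited, and Giemsa may merge neighbouring nuclei, so she should confirm it by imaging the envelope.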